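Dear student,

A tube of cow's blood refrigerated at breakfast contains many dying neutrophils by evening. These short-lived immune cells carry on with their self-destruction despite the chill, so a late assay understates what they could do in the animal.

Particles mixed from peptide and RNA also change in the refrigerator. After weeks they can harm cultured cells less, probably because free peptide has joined the particles or stuck to the tube. Neither preparation stands still merely because we have put it away.

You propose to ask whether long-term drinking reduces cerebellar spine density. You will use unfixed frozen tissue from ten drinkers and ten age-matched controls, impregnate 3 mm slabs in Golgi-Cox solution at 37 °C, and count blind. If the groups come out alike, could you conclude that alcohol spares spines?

Your slabs also have time to change before anything stabilises them, and the longer that lasts, the less you measure of the original. The incubator is your storage period, and spines are your neutrophils. Both groups would be stripped almost bare, hiding any real difference, so you could conclude nothing about alcohol.

Thawed, unfixed brain digests itself during warm impregnation. Cold cannot rescue stored blood, but here it helps greatly. Put every slab promptly into chilled solution and hold it in ice water for 30 days, changing the solution after one day and then about weekly. Expect several times more neurons and abundant spines, on somewhat shorter visible dendrites.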